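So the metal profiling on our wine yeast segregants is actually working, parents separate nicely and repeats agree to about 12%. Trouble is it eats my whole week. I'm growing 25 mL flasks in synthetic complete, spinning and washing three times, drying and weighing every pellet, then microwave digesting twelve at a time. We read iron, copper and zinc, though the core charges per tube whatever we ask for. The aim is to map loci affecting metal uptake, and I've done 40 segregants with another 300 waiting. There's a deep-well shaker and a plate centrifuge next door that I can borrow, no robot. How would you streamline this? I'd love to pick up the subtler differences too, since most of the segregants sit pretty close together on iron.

Move to deep-well plates, drop the weighing and microwaving, and spend the savings on all 340 segregants.

1. Grow 1 mL cultures to a consistent phase, randomised, with both parents and blanks on every plate.
2. Wash in the plate, twice with cold 1 mM EDTA and once with water, reading OD on the final resuspension.
3. Digest in 100 µL nitric acid at 90°C for an hour, in vented polypropylene in a hood, then dilute to the core's specification.
4. Request every element, since it's free. Phosphorus, magnesium and sulfur can correct for biomass, sharpening small iron differences. Map molybdenum too, as weak iron uptake can raise it without lowering iron. So can respiratory defects, so treat hits as leads.

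First rerun the parents and a dozen finished segregants to check agreement and signal over blanks, pooling wells if needed. Include iron-limited parents to see whether molybdenum responds in your strains. Map with plate as a covariate, and favour more segregants over repeats.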